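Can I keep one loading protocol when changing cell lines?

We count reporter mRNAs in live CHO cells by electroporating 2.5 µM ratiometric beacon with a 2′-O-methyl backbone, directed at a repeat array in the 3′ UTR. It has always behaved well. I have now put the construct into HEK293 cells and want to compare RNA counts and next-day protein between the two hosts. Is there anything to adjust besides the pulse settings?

Choose the dose afresh for each host, using the least probe that reaches maximal detection without shifting expression. A concentration that is harmless in one line can boost the target's RNA and protein in another, creating a false host difference. Your 2.5 µM is within the range of concern, which begins near 1.6 µM. Often 0.4-0.8 µM is enough, though support for these numbers is narrow.

Ask two questions across a dilution series from 5 down to 0.05 µM.

Does the probe change expression? Run quantitative RT-PCR and measure protein by flow, both when you would image and 24 hours after loading. The comparator is the same host electroporated with buffer alone.

Does it find the transcripts? Fix after 5 hours, add coding-region single-molecule FISH, and call 3D spots in each color separately. Score the shared spots as a fraction of each color's total, and see where the FISH fraction stops climbing. Even two-color FISH agrees only about three quarters of the time.

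Passing the second test does not answer the first, because you can count surplus RNA perfectly accurately.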